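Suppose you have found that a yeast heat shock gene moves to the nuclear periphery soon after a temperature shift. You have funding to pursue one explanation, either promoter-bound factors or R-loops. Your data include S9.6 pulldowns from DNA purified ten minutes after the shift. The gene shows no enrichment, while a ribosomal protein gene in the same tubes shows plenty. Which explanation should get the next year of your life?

You can't choose yet, because R-loops haven't been excluded. Think about what that DNA went through. It was extracted and digested without fixation, and hybrids at a gene switched on minutes earlier can go undetected, probably because they are too fragile. Survival at the ribosomal protein gene promises nothing about survival at yours.

So trap the evidence inside the cell, using R-ChIP. Express FLAG-tagged RNase H1, apply the heat shock, and add 1% formaldehyde for ten minutes while the culture is still warm and unpelleted. That is the step to remember. Then quench, lyse, sonicate, immunoprecipitate the tag and measure recovery against input by qPCR. You want enrichment over unshifted cells, over intergenic DNA, and over heated empty-vector cells, because heavy transcription creates background of its own.

Direct evidence for this advantage is slim, and enzyme binding is only a proxy for hybrids. Before committing your year, ask whether relocation increases in a hybrid-accumulating THO mutant and decreases with excess RNase H1. If it does, R-loops deserve your attention.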